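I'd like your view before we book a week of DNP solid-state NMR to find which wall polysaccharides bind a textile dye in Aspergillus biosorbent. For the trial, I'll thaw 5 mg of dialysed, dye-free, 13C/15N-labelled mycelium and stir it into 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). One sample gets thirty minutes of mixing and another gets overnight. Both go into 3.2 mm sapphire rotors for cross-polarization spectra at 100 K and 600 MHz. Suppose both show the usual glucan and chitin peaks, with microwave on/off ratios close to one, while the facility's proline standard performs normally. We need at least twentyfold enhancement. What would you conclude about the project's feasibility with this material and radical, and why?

The proline standard performs normally, so the microwaves and cooling are working. The glucan and chitin peaks show that cross-polarization works too. A ratio near one therefore says that little extra polarization reaches the walls in these preparations.

Sapphire transmits microwaves well, and 600 MHz reduces AMUPol's efficiency without abolishing it. Wet mycelium brings water that dilutes the glycerol, but 5 mg in 50 µL should still leave a glass. Any melanin or bound metal could speed relaxation, though I doubt enough to erase all enhancement.

Thawed cells can also release reductants that destroy nitroxides. However, the solution holds a micromole of nitroxide groups, while I estimate tens of nanomoles of reductant in this much biomass, even before dialysis. Surviving metabolism could regenerate some overnight, but near-total destruction within thirty minutes in concentrated glycerol seems unlikely.

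That glycerol does more than form a glass, though. It makes the solution viscous and draws water out of hyphae, which could collapse an already matted, possibly water-repellent clump. Stirring may just carry that clump around intact. Polarization spreads by spin diffusion over roughly a micrometre or less in such material, so radical outside a much larger aggregate would leave nearly all its carbon unenhanced. Overnight mixing argues against merely slow diffusion, but time need not open unwetted spaces. Both samples share the same lack of mechanical disruption, so they aren't independent tests of feasibility.

I would conclude that the project is probably still feasible with this mycelium and AMUPol, and that poor contact is the likeliest fault. I would hand-grind a fresh portion in the radical solution with a small chilled mortar until it forms a uniform paste, then pack and freeze it promptly. I would check radical survival by EPR on that paste, and book the week only once the polysaccharide peaks show twentyfold enhancement. I am moderately confident that grinding will deliver this, and quite sure that abandonment is premature.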